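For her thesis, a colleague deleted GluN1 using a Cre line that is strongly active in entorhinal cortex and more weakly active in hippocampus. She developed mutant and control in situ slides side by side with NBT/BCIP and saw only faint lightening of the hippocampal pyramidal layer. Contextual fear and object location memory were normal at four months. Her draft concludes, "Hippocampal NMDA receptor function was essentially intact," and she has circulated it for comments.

Faint lightening is what can appear when Cre removes both alleles in some neurons and spares others. In a crowded layer, nonlinear staining from the spared cells probably covers the gaps, and those cells may suffice for memory tasks. Sparse evidence suggests that the hidden loss can reach about half, so her conclusion does not follow.

She should patch pyramidal neurons across subfields in several four-month-old mutants and floxed controls. Spontaneous currents should be recorded near −77 mV in zero magnesium, with 15 µM glycine and GABA receptors blocked. A neuron has synaptic NMDA receptors if slow events survive 20 µM NBQX and yield to 50 µM D-AP5. It lacks them if it shows only clear, fast events that NBQX silences. Once essentially all controls prove positive, she can report the negative fraction, animal count and exact binomial interval, taking clustering into account.

Until then, I suggest: "Hippocampal GluN1 signal was slightly reduced, consistent with mosaic deletion. Many pyramidal neurons may lack functional NMDA receptors, which we did not test." The memory results belong in their own sentence.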